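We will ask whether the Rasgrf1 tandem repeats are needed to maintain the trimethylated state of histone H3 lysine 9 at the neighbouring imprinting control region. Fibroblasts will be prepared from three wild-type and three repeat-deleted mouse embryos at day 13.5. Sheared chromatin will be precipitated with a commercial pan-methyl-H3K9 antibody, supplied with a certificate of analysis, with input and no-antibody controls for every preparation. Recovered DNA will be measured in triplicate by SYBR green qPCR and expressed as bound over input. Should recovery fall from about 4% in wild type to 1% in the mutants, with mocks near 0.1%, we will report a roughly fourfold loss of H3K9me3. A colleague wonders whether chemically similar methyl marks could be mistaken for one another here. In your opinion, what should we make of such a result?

Your colleague's question turns on what the antibody was made to bind. A pan-methyl-H3K9 reagent is intended to recognise several methylation states, typically mono-, di- and trimethyl lysine 9, often with unequal affinities. Its certificate can be entirely accurate without showing any selectivity for H3K9me3. Input and no-antibody controls account for chromatin quantity and background sticking, but cannot tell you which state brought the DNA down.

For that to be harmless, nearly all the signal in both genotypes would have to come from H3K9me3. Trimethylation is plausible at an imprinting control region, but H3K9me2 is abundant in fibroblast chromatin and could contribute substantially. A fall from 4% to 1% could reflect mostly lost dimethylation with little change in trimethylation. Equally, trimethylation could vanish altogether while the lower states supply the remaining 1%. These give quite different answers to your question.

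Lower nucleosome occupancy in the mutant could also reduce bound over input. It would take the loss of roughly three-quarters of the local histone to explain the whole effect, which seems unlikely, and a total H3 precipitation would measure any smaller contribution.

I would take the result as a real, roughly fourfold drop in recovery of methylated H3K9 chromatin, well above background, with the methylation state unresolved. I would not report it as a fourfold loss of H3K9me3. To make that claim, repeat the precipitation with an H3K9me3-specific antibody, checked on modified peptides or nucleosomes against H3K9me1, H3K9me2 and H3K27me3, which sits in a similar ARKS sequence. Run H3K9me2 and total H3 alongside it, with major satellite DNA as a positive control for trimethylation. That will show whether the repeats are needed for the trimethylated state in particular.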